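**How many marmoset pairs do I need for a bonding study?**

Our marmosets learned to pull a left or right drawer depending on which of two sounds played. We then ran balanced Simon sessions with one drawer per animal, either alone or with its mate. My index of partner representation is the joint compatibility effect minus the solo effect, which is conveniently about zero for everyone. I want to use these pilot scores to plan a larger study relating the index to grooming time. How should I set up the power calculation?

Check those zeros before powering anything. A marmoset trained only to pick a drawer may pull its remaining drawer after every sound. That earns 50% on compatible and incompatible trials alike. Your index would then be just the joint effect, with any nonsocial contribution still in it, and more pairs would not repair that.

For each animal and condition, compute the proportion of pulls after its own sound (H) and after the other sound (F). Accuracy is (H + 1 − F)/2. If H is well above F, you can use the pilot. If both sit near one, teach withholding using centrally played sounds, rewarding correct pulls and correct waits until the animals can sit out a whole trial. Then repeat both conditions while monitoring those rates.

The solo effect may rise, shrinking or erasing your index. The literature is mixed, so your repeat pilot has to settle that. Simulate sample sizes using the new variability and the smallest grooming relationship you care about. Budget for a matched nonsocial control too, since a mate can serve as a spatial landmark.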